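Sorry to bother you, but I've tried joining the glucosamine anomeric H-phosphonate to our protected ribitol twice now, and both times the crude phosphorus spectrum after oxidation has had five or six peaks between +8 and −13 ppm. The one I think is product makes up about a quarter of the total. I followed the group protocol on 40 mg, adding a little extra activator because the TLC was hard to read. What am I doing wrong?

The extra activator is my best bet, and it's an easy slip at this scale. Excess pivaloyl chloride or similar reagents can convert the H-phosphonate into phosphites and acylphosphonates. Moisture and incomplete oxidation come next.

Coevaporate both partners together three times with dry pyridine. Add the protocol amount of fresh activator last, typically 2 to 2.5 equivalents, from a stock solution. After 10 minutes, oxidise with 2 equivalents of iodine in 95:5 pyridine/water, without waiting on TLC.

First, run proton-coupled phosphorus NMR on your crude. Splittings of 600 to 750 Hz identify unoxidised diester near +8 ppm (use fresh iodine for longer) or monoester nearer +2 (dry more thoroughly). Peaks around −10 to −13 suggest pyrophosphates, consistent with excess activator or insufficient water during oxidation.

If it stays messy, try coupling at 0 °C.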